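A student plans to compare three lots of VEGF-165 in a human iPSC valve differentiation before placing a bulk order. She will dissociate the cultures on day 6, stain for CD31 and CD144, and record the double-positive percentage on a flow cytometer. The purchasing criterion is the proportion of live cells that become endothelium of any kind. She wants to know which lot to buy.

Question 1. For what purpose would these two markers be insufficient in this culture?

Answer. They would be insufficient for isolating endocardium. The CD31+ CD144+ product of this differentiation divides into LEPR+ CLDN5− and CLDN5+ cells. In the human fetal heart, LEPR RNA is enriched in endocardium and CLDN5 RNA is strong in vessels. Someone seeking endocardium should therefore try the LEPR+ CLDN5− fraction and test its identity with genes outside the sorting panel. NPR3 would be a poor choice if valve cells were wanted, because its RNA is undetected in fetal valve endothelium.

Question 2. Does that affect the student's readout?

Answer. It does not, because her criterion is endothelium of any kind. Both fractions are CD31+ CD144+, and both belong in her numerator. That holds whether they are two cell types or one immature population with a range of marker levels. Counting only LEPR+ CLDN5− cells would leave out part of the endothelium and understate the efficiency she wants to measure.

Question 3. How should she make the comparison?

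Answer. She should follow her original plan.

1. Set up the three lots side by side, using the same starting cells, seeding density and VEGF-165 concentration.
2. Harvest all wells on day 6 with the same dissociation procedure.
3. Stain for CD31 and CD144, and include a viability dye.
4. Exclude debris, doublets and dead cells, then set both marker thresholds with fluorescence-minus-one controls.
5. Calculate efficiency as 100 × live CD31+ CD144+ singlets ÷ all live singlets. If a sample held 7,000 double-positive cells among 20,000 live singlets, its efficiency would be 35%.
6. Repeat in independent differentiations, comparing the lots within each run.

She should buy the lot with the consistently highest double-positive percentage, or the cheapest if they perform alike.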